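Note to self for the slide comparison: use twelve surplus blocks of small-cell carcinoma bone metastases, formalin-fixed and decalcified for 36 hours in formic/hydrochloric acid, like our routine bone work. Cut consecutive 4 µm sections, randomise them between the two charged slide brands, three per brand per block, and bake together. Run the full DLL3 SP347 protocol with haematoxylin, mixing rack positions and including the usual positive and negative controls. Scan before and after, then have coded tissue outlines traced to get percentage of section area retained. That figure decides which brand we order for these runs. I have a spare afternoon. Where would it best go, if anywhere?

Charged slides hold sections by attraction to the tissue, and their reputation rests largely on ordinary formalin-fixed soft tissue. Decalcified bone is less cooperative, since dense matrix lies unevenly and tends to lift during heated retrieval. A general claim of good adhesion might therefore fail to transfer, but this comparison uses the relevant tumour, the routine decalcification and the complete staining protocol. The conditions of the test are those of the intended use.

The DLL3 assay has a similar history, and 36 hours in formic and hydrochloric acid could weaken an epitope that stains well in undecalcified tissue. That would matter if the outcome were staining intensity or the proportion of positive cells. Here the outcome is retained area, which can be traced whether or not any DLL3 signal survives. Validating antigen preservation would answer a separate question and would not alter the adhesion figure.

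Strong acid also weakens nuclear haematoxylin staining, raising the possibility that pale tissue could be mistaken for missing tissue. However, outlines do not require crisp nuclei, and each section has its own earlier scan for reference. Any remaining difficulty applies to both brands, because they carry consecutive sections from the same blocks, and coding keeps the tracer's expectations out of borderline calls.

Differences in bone content between blocks are handled by that same pairing. Randomisation spreads cutting variation between brands, while shared baking and mixed rack positions remove the obvious processing biases. The 72 sections amount to twelve paired comparisons with replication inside each, a reasonable basis for detecting a difference large enough to affect purchasing. If the brands prove close, little is lost by choosing either. Should both retain nearly everything, harsher treatment might separate them, but only under conditions these runs will never impose.

Nothing identified here gives the spare afternoon a job that would be likely to change the order. Run the comparison as written, buy on the retention figure, and keep the afternoon for other work.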